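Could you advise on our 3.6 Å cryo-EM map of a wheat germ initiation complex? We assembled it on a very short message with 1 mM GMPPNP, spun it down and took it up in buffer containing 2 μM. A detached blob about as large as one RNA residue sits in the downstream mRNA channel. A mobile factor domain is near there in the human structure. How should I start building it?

Start with GMPPNP, because that blob is far too small for a domain. Your message leaves this RNA-binding surface free, and nucleotide supplied at 1 mM may persist there despite the spin and nominal dilution. Check for base stacking and for phosphates beside lysine, arginine or magnesium. Refine it and rival additives against one half-map, then judge them against the other. If GMPPNP holds up, report a probable preparation artifact, give the assembly concentration and attach no function to it. Evidence for such retention is thin, so test it by replacing or omitting the analog.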